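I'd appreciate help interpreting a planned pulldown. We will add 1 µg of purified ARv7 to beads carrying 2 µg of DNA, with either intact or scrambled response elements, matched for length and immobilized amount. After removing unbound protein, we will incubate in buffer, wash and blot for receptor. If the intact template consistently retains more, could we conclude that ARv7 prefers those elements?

The usual objection would be unequal DNA on the beads, but you have matched that.

A single generous protein input also catches my eye, since pushing an assembly step can reduce its final yield. In pulldowns from nuclear extract, extra ARv7 can lower coactivator recovery even below DNA capacity and after free receptor is removed, possibly because shed receptor competes for partners. Those experiments need each isoform titrated against a known coactivator.

That problem requires a partner to be recruited, however. Your beads sit in buffer, and you measure the receptor itself, so there is no coactivator recovery to suppress. Go ahead with the same 1 µg on both templates. Consistently greater retention would show a preference for the intact elements under your conditions.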